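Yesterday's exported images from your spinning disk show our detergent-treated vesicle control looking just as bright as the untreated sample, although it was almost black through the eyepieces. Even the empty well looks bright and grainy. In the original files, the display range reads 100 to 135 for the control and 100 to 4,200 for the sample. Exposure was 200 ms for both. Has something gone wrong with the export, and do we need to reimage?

Your data look fine, and you shouldn't need to reimage. The export almost certainly autoscaled each image, stretching the control's 35 counts of mostly camera noise from black to white. That also explains the grainy empty well.

- Open the originals in Fiji and choose Image, Adjust, Brightness/Contrast, then Set. Enter 100 to 4,200 and propagate it to all open images for that channel. The control should turn nearly black.
- Export copies with autoscaling off, and note the shared range in the legend.
- Measure intensities on the original files, subtracting the empty-well background.

Check in the metadata that laser power, gain and binning matched as well as exposure. Only a mismatch there would be a reason to reimage.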